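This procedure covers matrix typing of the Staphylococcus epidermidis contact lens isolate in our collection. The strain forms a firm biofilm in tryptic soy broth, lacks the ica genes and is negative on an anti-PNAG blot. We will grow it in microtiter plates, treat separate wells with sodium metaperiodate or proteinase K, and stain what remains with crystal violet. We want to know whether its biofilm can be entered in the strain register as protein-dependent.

The two planned treatments are enough for this isolate.

1. Read the strain record first, because it determines which reagents you need. In some clinical S. epidermidis isolates, biofilms that depend on poly-N-acetylglucosamine (PNAG) survive periodate, so a mixed matrix can pass for protein alone. Not every lab sees this, and a possible PNAG producer should be checked by comparing periodate with the PNAG-cleaving enzyme dispersin B. Our isolate has neither the genes to make PNAG nor any detectable polymer. There is none to miss, so omit dispersin B.

2. Grow replicate wells for each reagent and for each reagent's buffer. Add wells of sterile broth to show how much dye the plate retains without a biofilm.

3. Wash the wells gently, so that loose cells are not counted as attached material.

4. Give one set proteinase K at 100 µg/ml in 20 mM Tris, 100 mM NaCl, pH 7.5, for two hours at 37°C. Give its controls the same buffer without enzyme, because soaking alone can loosen cells.

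5. Give another set 10 mM sodium metaperiodate in 50 mM sodium acetate, pH 4.5, for two hours at 37°C. Pair it with acetate alone, so that an effect of the acidic buffer is not credited to periodate.

6. Rinse, stain with crystal violet and compare each treatment with its own control. The controls must stain well above the sterile wells, or there is too little biofilm to judge removal.

7. Note any loss with periodate, but do not attribute it to PNAG. The reagent attacks other sugars, and other polysaccharides may contribute to this matrix.

8. Compare the loss caused by proteinase K with the variation among replicates, since a smaller difference could be noise. If the loss is greater, enter the biofilm in the register as protein-dependent.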